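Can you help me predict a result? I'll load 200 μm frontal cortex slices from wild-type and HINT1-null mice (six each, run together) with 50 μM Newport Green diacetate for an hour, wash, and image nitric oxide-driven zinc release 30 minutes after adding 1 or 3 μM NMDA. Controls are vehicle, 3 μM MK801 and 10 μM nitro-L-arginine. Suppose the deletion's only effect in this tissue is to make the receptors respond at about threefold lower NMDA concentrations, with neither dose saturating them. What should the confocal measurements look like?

I start with the chain being measured. NMDA receptor opening admits calcium, calcium activates neuronal nitric oxide synthase, and nitric oxide frees zinc from cysteine sites, making Newport Green brighter. A threefold sensitivity shift means that knockout tissue should treat a given dose as wild-type tissue treats three times that dose.

Could different zinc stores confuse this? In general they could, since a larger store would give more fluorescence for the same receptor activity, and the blockers would not distinguish the two explanations. But the store would have to differ appreciably between genotypes, and your supposition makes receptor sensitivity the only change. I can dismiss that for this prediction, although a nitric oxide donor applied to both genotypes would test it in real tissue.

Could the readout level off even though the receptors do not? Newport Green has a relatively low, roughly micromolar affinity for zinc, so dye saturation is unlikely. Exhausting the releasable pool with these modest NMDA doses also seems unlikely. A weak signal at the lowest stimulus is more plausible, and that would make wild-type slices at 1 μM hard to distinguish from vehicle without changing the ordering.

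So I expect brighter knockout slices at both doses, after subtracting each genotype's vehicle signal. Wild type at 1 μM should show the smallest rise, knockout at 1 μM should approximately match wild type at 3 μM, and knockout at 3 μM should be brightest, resembling wild type at about 9 μM. The middle match is the most useful prediction, because it holds even if the downstream steps are nonlinear. The fluorescence difference at a given dose need not be threefold. Vehicle signals should be similar between genotypes, and both MK801 and nitro-L-arginine should bring the NMDA responses close to baseline.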